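Anyone measuring heme in yeast might expect the customary fluorescent sensor to suit every strain. Its baseline, however, comes from laboratory yeast with a regulatory defect that raises free heme. In healthy strains it is often almost empty, so decreases are invisible. An assay's working range can belong to the stock in which it was developed.

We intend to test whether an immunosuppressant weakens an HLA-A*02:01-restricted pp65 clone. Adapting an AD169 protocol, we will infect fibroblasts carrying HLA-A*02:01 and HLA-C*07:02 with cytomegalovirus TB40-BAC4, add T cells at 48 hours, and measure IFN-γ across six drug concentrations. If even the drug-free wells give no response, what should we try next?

This method has left the stock that established it, and any hidden help from that stock has been left behind too.

- Laboratory yeast corresponds to AD169.
- Extra free heme corresponds to abundant pp65 antigen.
- The empty sensor corresponds to an unstimulated clone, whose response no drug can lower.

We might wrongly blame the clone or call the drug inactive. The explanation is less certain than in yeast, but AD169's antigen load is probably why pp65 seems to escape the evasion protein US11.

TB40-BAC4 can leave this response at background when T cells first arrive at 48 hours. Neither IFN-γ pretreatment nor its lack of US2, US3 and US6 guarantees a signal. Since results are mixed across laboratories, check your own targets.

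Assay undiluted supernatants, with uninfected and peptide-loaded controls. Test the same infected cells with an HLA-C*07:02-restricted IE-1 clone, whose allotype largely resists US11. If that clone and the peptide control work, suspect poor pp65 presentation. Try earlier addition, other doses and other effectors separately, and titrate the drug only once untreated wells respond clearly.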